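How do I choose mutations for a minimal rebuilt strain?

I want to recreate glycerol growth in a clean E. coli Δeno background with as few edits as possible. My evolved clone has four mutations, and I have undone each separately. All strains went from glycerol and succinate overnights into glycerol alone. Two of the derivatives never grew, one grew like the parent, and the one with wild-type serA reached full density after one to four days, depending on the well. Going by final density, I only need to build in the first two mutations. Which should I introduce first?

Keep serA on your build list until you have retested it from overnights without glycerol. Those uneven delays suggest suppressors. Many different changes can free SerA from feedback inhibition, and glycerol plus succinate can enrich them even though the unmutated cells also grow. Your final densities may therefore belong to cells that reacquired the very function you plan to omit.

Regrow the parent and all four derivatives in M9 with 40 mM succinate and xylose, trying 5 to 10 mM. Use about eight verified colonies apiece from glycerol-free plates. This medium has support from just one evolved background, so check that your parent keeps its phenotype. Wash three times in carbon-free M9, dilute to OD600 0.01 in 20 mM glycerol medium, and inspect separate curves for at least five days, with supplemented viability controls. Also sequence all of serA from your late wells.

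Include every mutation whose revertant is viable but cannot grow on glycerol. Drop one only if its revertant grows uniformly without new mutations. Then plan the order and test the rebuilt strain, since individually necessary edits may not be sufficient together.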